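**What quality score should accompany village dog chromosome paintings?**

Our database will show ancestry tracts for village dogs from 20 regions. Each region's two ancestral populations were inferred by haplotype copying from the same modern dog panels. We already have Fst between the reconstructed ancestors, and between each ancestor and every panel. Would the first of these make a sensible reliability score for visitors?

**Best answer:** Probably not, because ancestor Fst can be nearly uncorrelated with expected accuracy. Even very different ancestors get confused when each panel is equally close to both.

Show Rst instead. If A and B are a panel's Fst values to the two ancestors, calculate (A − B)² / (0.5 × [A + B]), then average over panels.

Present it as a relative ranking in which low scores flag possibly overconfident paintings. It tracks expected accuracy only modestly and has had little validation, so test it on simulated dogs whose true source populations you withhold.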